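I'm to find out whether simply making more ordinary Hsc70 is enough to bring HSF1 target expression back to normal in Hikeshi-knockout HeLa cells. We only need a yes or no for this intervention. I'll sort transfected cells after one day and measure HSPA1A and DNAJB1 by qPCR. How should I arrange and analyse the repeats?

Untransfected cells could dilute an effect, but sorting removes them. More interesting is that I'm supplying something that must reach a particular compartment, and will seem powerless if it doesn't. Calcium dyes in locust neurons can fail this way, by being expelled or shut into internal compartments.

Without its carrier Hikeshi, extra Hsc70 likewise stays mostly away from nuclear HSF1. It even brightens firefly reporters, possibly by protecting the cytoplasmic enzyme.

That would mislead me about Hsc70's intrinsic ability. But I'm asking whether ordinary overexpression suffices, judged by the transcripts themselves, and failure through poor import is still a true no. I'll keep the construct, run three independent transfections with empty-vector knockout and wild-type cells in each, and compare ΔCt values paired by experiment.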